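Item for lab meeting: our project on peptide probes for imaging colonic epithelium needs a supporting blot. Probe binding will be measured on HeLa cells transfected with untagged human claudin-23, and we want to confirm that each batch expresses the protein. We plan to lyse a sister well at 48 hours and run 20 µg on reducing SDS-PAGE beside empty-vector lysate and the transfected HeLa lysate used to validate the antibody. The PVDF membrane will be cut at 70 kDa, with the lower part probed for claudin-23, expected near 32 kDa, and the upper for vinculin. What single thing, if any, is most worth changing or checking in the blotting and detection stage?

We need this blot to tell us whether each batch makes claudin-23, so we should look for steps that could give a false yes or a misleading no.

Starting with the sample, SDS and reducing agent unfold the protein and break its extracellular disulfide, which could destroy a conformational epitope. Heating can also aggregate a four-pass membrane protein. But we are running the lysate used to validate the antibody on the same gel. If denaturation, transfer or detection prevents us from seeing claudin-23, that lane should fail too, and we would not blame the transfection. With no tag, we also have no added mass or masked C-terminus to consider.

Next comes the cut at 70 kDa. The monomer near 32 kDa lies well below it and vinculin, at around 120 kDa, well above, so even a somewhat inaccurate prestained marker leaves plenty of room. Larger claudin aggregates could end up on the upper piece, but we only need a clear monomer band, and we are not measuring total yield. PVDF retains a protein of this size well under ordinary transfer conditions.

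For a false yes, the antibody might recognise another claudin or something induced by the transfection reagent. The empty-vector cells have the same background and have had the same treatment, so we can require a band that is absent or much weaker there and that lines up with the positive control. Vinculin will distinguish an underloaded lane from a true negative.

Finally, a lysate cannot show that the protein reaches the surface. That bears on how we interpret probe binding, but it is outside the expression claim this blot supports, and no change to detection would address it.

We see little risk of a misleading result that the existing controls would not expose, so we should run the blot as planned.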